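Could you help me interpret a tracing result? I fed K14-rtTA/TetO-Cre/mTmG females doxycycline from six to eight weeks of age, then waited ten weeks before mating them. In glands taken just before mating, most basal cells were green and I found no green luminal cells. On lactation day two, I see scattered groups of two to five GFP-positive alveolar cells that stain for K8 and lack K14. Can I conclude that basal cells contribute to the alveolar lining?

Your luminal label first appeared across a pregnancy, which is when K14-rtTA/TetO-Cre can recombine the reporter in luminal cells without doxycycline. A brief burst of Cre leaves a permanent mark, so the washout, clean virgin glands and absent K14 staining do not exclude this. The evidence for the leak is limited and qualitative, so measure it in your colony.

Mate females carrying all three transgenes that have never received doxycycline, and collect them on day two of their first lactation. In both groups, record luminal clones per epithelial area, clone sizes and the labeled luminal fraction. Subtract the never-induced mean from the induced mean, treating each mouse as one replicate. Background could explain everything you see.

Check the neighbors too. A clone without green basal neighbors favors luminal recombination, whereas having them means little with your dense labeling.

An excess could still come from rare luminal cells marked during feeding, so follow it up by labeling nearly all luminal cells and testing for dilution. For now, report probable doxycycline-independent recombination, with basal origin unestablished.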